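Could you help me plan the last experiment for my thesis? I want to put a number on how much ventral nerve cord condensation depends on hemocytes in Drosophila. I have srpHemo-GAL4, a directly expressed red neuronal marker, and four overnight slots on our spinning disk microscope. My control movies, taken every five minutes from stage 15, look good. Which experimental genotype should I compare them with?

Most people would reach for UAS-RacN17 to stop hemocytes from reaching the cord. That would inflate your number. The cells remain in the head and load it with collagen IV, and the embryos show gut herniation, misshapen cords and a more complete block than hemocyte loss causes. This rests on small samples, so add a RacN17 group if you want to check it.

For your estimate, use a serpent allele that prevents hemocytes from forming. Driving UAS-hid is an alternative, although it needs its own validation. Keep your red marker, and identify control siblings with a marked homolog.

Before spending a microscope slot, stain for hemocytes at stages 13–14 and at a later stage. Search the entire embryo, especially the head. Survivors would probably make your estimate too low.

Then film both genotypes for about twelve hours, tracking the tail and comparing the fast and slow phases at matched ages. Tally herniated or deformed embryos and analyze them separately. Calculate S = (initial length − final length)/initial length, and report 1 − S(depleted)/S(control) as dependence on hemocytes overall, since removal takes away more than collagen.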